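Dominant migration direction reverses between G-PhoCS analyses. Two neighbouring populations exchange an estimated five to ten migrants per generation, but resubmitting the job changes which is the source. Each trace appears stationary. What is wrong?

Most likely the direction isn't identifiable from your data. Above roughly one migrant per generation, G-PhoCS estimates can change in both size and direction between runs, probably because the populations are close to panmictic, and lineages move so often that either direction explains the genealogies about equally well. Each chain settles on one combination of migration rates and population sizes, and can look stationary without exploring the alternatives.

For a quick diagnosis, plot the two migration rates against each other, coloured by run, and overlay the data likelihood, theta and tau traces.

- If likelihoods are similar and the runs occupy different parts of a ridge or separate clusters, weak identifiability is the likely cause. The thetas will often shift with the direction. Longer chains can describe this uncertainty but won't remove it.
- If one run has a consistently worse likelihood, or effective sample sizes are below about 200, suspect poor mixing. Turn on find-finetunes, extend the burn-in and run at least four chains with different seeds, starting with one to two million iterations each.
- If the split time also jumps or presses against the preceding split, the model may be compensating for a wrong topology or missing gene flow. Try the pair alone with an outgroup, then add plausible bands from other populations.

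For the next attempt, keep bands in both directions with identical priors, and repeat under a second, more informative migration prior. A direction that follows the prior or the seed isn't a finding. Don't choose the run with the best likelihood or pool stuck chains, since the number of runs landing in each mode isn't its posterior probability.

Also check FST and a PCA. Your estimates suggest an FST of a few percent at most, so a much larger value should send you back to the migration scaling. If there is no structure, merge the populations. If direction is essential, compare symmetric and asymmetric models in dadi or fastsimcoal2 with more individuals. Before claiming a direction, simulate data matching yours with one-way and symmetric migration, and check that replicate analyses recover each correctly. Otherwise, show every run's estimates and report high gene flow (Nm > 1) with its precise size and direction unresolved.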